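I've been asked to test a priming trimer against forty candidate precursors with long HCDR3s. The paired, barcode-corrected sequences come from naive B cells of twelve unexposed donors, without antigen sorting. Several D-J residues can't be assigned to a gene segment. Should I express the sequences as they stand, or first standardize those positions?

Sequencing errors would be most people's worry, but barcode correction addresses those.

Uncertain origins make me pause, since filling gaps from one successful example can produce an untypical model. An inferred germline that borrows a mature junction residue may flatter an immunogen, which is why I'd choose that residue by its frequency in unexposed repertoires.

But that problem needs a gap to be filled, and I have none. These residues were read directly from naive cells in the relevant population. Not knowing which segment supplied one leaves its identity in no doubt, and standardizing would erase real diversity. I'll express all forty unchanged, with their own light chains, and measure binding as usual.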